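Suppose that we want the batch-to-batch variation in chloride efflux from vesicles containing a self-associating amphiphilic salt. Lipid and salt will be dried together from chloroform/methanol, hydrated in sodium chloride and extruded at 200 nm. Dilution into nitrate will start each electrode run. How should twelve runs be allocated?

Before replicating measurements on a compound that clusters, consider how it reaches the membrane. When it is pipetted into finished vesicles, its apparent activity can depend on the liquid carrying it. Some such salts transport from DMSO stocks yet seem inert from plain water. Laboratories differ on this, so screens dosed that way should start from DMSO, compare solvents and recheck aqueous negatives.

That problem requires a stock added to the suspension, and here there is none. The salt is already in the lipid film, and the question concerns vesicles made in just that way. No runs need go to a DMSO comparison.

Prepare four independent films and measure each batch three times. Use the repeats to separate measurement scatter from variation between batches.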